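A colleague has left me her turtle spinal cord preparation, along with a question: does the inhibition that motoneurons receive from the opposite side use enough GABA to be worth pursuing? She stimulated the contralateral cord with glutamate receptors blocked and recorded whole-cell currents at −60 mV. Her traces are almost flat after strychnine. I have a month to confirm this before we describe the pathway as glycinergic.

A flat trace could mean little conductance or little driving force. GABA-A and glycine IPSCs may reverse 10–15 mV apart within a dialysed neuron, and up to roughly 30 mV below the chloride prediction. She could have been sitting on the GABA reversal.

For each cell, I'll use caesium with QX-314 and evoke responses late in randomized steps spanning −105 to +15 mV. I'll do that again under strychnine, then check that gabazine abolishes what remains. After removing the baseline, I'll average a fixed response window and correct the voltages for junction potential and series resistance.

Splines through those points will give me the GABA curve directly and the glycine curve as control minus strychnine. I'll locate both reversals, take both slopes at −60 mV, and calculate g_GABA/(g_GABA + g_gly). A curve can be steep even where its current is zero. For short-lived cells, comparing currents at +20 mV is a reasonable approximation.

Findings differ between laboratories, and I can't assume turtles show the gap. My measured reversals will settle whether her reading holds.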